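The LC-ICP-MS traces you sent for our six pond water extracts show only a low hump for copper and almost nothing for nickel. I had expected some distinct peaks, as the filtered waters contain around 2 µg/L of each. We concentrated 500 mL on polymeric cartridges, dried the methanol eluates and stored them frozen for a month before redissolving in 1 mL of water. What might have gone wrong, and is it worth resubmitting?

Possibly very little went wrong: copper bound to humic material normally gives a hump. The weak signals have three likely causes:

1. The complexes escaped extraction, especially polar nickel species, so measure the flow-through. With fresh water on PPL, loading at pH 2 usually recovers more metal, as better ligand retention outweighs dissociation. Natural pH is still safer for identifying native complexes.
2. The dried residue redissolved poorly. Concentrate only to about 100 µL, dilute in starting mobile phase and analyse within days.
3. Labile complexes lost their metal on the column, which calls for neutral size exclusion instead.

Before resubmitting, send leftover extract for total metals, plus a methanol rinse of its vial. Full recovery would give about 1,000 µg/L, though a tenth of that is more realistic. Low totals implicate extraction, a metal-rich rinse implicates redissolution, and high totals implicate chromatography. Then try two fresh extracts of one water, at natural pH and pH 2, with blanks before repeating all six.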